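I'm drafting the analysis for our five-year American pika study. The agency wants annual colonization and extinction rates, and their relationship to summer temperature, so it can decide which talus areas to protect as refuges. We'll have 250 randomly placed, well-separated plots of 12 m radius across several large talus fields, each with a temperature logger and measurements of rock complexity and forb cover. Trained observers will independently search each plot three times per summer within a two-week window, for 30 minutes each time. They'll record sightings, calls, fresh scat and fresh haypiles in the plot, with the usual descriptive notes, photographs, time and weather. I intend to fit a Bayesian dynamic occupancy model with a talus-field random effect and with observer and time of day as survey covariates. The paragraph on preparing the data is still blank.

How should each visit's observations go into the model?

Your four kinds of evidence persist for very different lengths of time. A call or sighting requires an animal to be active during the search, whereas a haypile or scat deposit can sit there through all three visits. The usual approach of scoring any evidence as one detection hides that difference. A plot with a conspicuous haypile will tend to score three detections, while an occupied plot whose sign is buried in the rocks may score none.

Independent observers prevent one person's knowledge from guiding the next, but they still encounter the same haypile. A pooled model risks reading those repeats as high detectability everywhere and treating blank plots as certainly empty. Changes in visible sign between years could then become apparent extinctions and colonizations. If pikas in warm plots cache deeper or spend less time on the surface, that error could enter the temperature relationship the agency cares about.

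Can an empty plot also produce a record? Old scat or hay can be judged fresh, and a neighbor's call can be placed inside a 12 m plot. With 750 visits a year, even occasional mistakes could create false colonizations followed by false extinctions, inflating turnover and blurring its relationship to temperature. Separating the signs will not fix that if every record still proves occupancy.

I would enter four binary observations per visit, all linked to the plot's annual state, and give each kind of evidence its own true and false detection probabilities. Letting detection depend on rock complexity and temperature helps with buried sign. To distinguish the two probabilities, the model needs some certain records, so grade each detection from the notes and photographs under rules fixed beforehand. Confident sightings and unmistakably new scat, such as pellets still bound by mucus, get a false detection probability of zero. Calls, haypiles alone and other fresh scat remain ambiguous. Refit with stricter confirmation rules to see whether the temperature effects hold.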